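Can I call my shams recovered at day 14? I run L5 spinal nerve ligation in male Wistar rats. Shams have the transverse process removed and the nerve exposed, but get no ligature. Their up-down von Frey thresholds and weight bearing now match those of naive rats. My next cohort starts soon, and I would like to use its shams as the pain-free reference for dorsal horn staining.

Not yet. Shams with normal thresholds can still overreact to painful forces. Test shams and naives before surgery and at day 14, continuing filaments to about 100 g. Score responses 0 (none), 1 (twitch), 2 (withdrawal), 3 (moving away) or 4 (licking or biting). Plot mean score against force, and measure the area above score 1.2, from the preoperative threshold upward. Compare the operated paw's change in area with the change in naives. Claim recovery only if the confidence interval excludes a meaningful excess. Results differ between labs, so check your own shams.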